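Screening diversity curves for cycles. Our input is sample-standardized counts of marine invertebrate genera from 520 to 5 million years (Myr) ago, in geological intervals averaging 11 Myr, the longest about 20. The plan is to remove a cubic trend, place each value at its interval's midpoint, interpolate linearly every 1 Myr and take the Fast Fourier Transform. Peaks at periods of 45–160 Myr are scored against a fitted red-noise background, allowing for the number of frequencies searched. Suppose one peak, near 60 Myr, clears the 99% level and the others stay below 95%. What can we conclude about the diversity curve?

The record spans 515 Myr, so a 60 Myr cycle repeats between eight and nine times, with five or six original values per cycle. Could interpolating uneven intervals have produced the peak? Joining midpoints mainly distorts periods near or below twice the spacing, about 22 Myr on average and 40 Myr at worst, both below the search band. Even the longest intervals give three values per cycle. At 60 Myr, interpolation removes roughly a fifth of the power, and that loss varies smoothly with frequency. It steepens the spectrum without singling out a period, and a background fitted across this band shares the same loss. The cubic is too slow to introduce eight oscillations, and the threshold already allows for searching many frequencies.

The diversity curve therefore contains a significant periodic component near 60 Myr, beyond what the fitted red noise readily explains. No other cycle between 45 and 160 Myr is supported.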